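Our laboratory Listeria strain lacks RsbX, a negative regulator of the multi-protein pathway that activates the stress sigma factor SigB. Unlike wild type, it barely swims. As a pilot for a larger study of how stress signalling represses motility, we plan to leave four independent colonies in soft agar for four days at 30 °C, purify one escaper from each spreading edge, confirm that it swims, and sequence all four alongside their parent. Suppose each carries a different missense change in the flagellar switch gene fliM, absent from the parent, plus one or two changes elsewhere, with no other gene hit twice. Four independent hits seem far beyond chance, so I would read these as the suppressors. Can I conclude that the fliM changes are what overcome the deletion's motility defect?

Four different fliM changes from independent colonies are very unlikely to be chance, and sequencing the parent excludes a pre-existing variant. The changes were therefore almost certainly selected. What remains to be established is what they were selected for.

Soft agar reveals swimming, but it also imposes four days of competition to spread through a mesh. FliM helps set motor switching, which affects how readily cells escape dead ends and follow gradients. Missense changes there could be favoured at the edge in any swimming strain, including one with intact RsbX.

The deletion, meanwhile, is expected to keep SigB overactive and thereby repress flagellar expression. An altered switch protein has no obvious way to restore that expression, although it might improve the performance of a few remaining flagella. A much easier escape is to reduce SigB activity by damaging sigB, rsbT, rsbU, rsbV or another component needed for activation.

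This matters because each isolate has one or two other changes. With so many targets in the pathway, all four could carry a true suppressor without any gene being hit twice. Each lineage could first regain swimming through reduced SigB activity, then acquire a fliM change that carries it to the front. Picking from the edge would favour exactly these double mutants, and confirming that they swim would not separate the two contributions. The proposed result fits this history as well as direct suppression by fliM.

The fliM changes therefore cannot yet be called the suppressors, and should be read as selected variants that may only improve spreading. Before building the larger study on them, examine the other mutations for shared membership of the SigB pathway or its route to flagellar control, and rebuild the fliM alleles in the clean rsbX deletion to test whether they alone restore swimming.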